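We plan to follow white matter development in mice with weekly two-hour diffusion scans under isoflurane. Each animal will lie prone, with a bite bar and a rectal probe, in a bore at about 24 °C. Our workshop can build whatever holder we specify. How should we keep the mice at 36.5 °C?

Consider how much of the animal will lose heat, and how little of it will touch the holder. When a small contact must make up the losses of a large surface, it has to run well above the temperature being maintained, and a sensor deep inside won't reveal this. Here that contact would be the belly, which you could be overheating every week while recording perfect rectal values.

With floor heating alone, the skin interface can reach a noxious 44–47 °C while the back stays near 35 °C. Ask for a grid that suspends the mouse inside a chamber, with floor and shell heated independently to hold the air near 36 °C. Calibrate thin fiber-optic probes inside the magnet, then check the belly, including above any pipes, and the back. Both should stay within about 0.5 °C of your target, as should the rectum.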